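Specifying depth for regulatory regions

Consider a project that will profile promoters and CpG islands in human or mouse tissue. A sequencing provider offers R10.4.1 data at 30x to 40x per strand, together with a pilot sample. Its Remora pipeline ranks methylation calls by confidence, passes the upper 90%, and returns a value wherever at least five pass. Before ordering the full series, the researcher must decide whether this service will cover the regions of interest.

The depth that matters is the number of calls that pass at the targets. A filter that removes a tenth of calls overall does not remove a tenth everywhere, and in both species it strips sites from islands and promoters disproportionately. A quoted average therefore conceals part of the dropout.

Request the pilot's unfiltered calls, and apply one threshold across the genome. Tabulate calls per site before and after, using the intended strand convention. Within each genomic context, sort the sites into those already below five, those taken below five by filtering, and survivors. Flag any survivor that loses a higher proportion of calls than the genome does. Estimate power from the passing calls at targets.

Buying extra depth is not a proven cure. It is worth trying where raw depth is near the minimum and Remora must be retained, as when 5mC and 5hmC have to be separated. Otherwise, let the counts decide. Accept the service and report the loss if few targets are lost or flagged. If many are, pay the computing cost of Rockfish, which preserves every call.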